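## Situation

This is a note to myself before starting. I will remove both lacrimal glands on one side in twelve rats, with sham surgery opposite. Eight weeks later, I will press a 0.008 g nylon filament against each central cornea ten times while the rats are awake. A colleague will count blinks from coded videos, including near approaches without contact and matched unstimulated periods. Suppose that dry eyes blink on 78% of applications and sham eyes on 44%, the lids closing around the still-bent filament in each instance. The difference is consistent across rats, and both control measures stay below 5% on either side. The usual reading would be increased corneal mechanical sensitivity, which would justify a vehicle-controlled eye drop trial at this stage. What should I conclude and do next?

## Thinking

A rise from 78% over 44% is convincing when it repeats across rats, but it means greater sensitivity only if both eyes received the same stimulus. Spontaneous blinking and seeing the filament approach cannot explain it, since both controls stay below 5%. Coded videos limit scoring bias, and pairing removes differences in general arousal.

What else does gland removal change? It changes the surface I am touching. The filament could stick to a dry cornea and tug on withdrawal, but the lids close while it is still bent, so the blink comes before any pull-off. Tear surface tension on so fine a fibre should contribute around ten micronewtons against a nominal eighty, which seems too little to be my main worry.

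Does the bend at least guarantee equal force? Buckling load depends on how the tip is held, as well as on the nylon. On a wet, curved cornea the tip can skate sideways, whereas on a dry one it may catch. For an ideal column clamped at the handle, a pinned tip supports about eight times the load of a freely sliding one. Does that ideal contrast describe my applications? A tip sliding freely on a convex cornea would tend to skate away and unload. In every counted response, on the sham side as well as the dry side, the filament is still bent against the eye as the lids close. That is what I expect from a tip seated on soft tissue in both cases. Small frictional differences remain possible, as in any filament test, but nothing I have observed suggests that they supply a consistent gap of 34 percentage points.

The same observation tells me what I am counting. These are responses to ongoing pressure, with no blinks after lift-off mixed in to inflate the dry-eye score. The sham rate of 44% also leaves room for movement in either direction, so the filament suits the comparison.

Could a drop later look effective merely because it wets the eye? The vehicle arm receives that wetting too, so the planned comparison allows for it.

I will conclude that tear-deficient eyes have increased corneal mechanical sensitivity relative to sham at eight weeks. Whether the cause lies in the nerves or in the epithelium covering them remains open, and I do not need to settle it to test a treatment. I will go ahead with the vehicle-controlled trial at this time point, using the same filament and coded scoring.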